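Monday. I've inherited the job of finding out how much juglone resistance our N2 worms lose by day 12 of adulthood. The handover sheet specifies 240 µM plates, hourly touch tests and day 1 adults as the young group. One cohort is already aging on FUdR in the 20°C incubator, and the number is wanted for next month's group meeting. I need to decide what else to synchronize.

I can't trust day 1 alone: resistance can crest around day 3, and day 1 can fare worse than day 12. I'll test days 1, 3, 5, 8 and 12 together, measure loss from the observed peak, and cross-check with paraquat and heat. Labs disagree, so I'll pilot first.

Higher juglone uptake in the young is an untested explanation. Defenses may truly build, since resistance can rise until about day 6 at 42°C and day 10 in severe peroxide, the latter even with impaired feeding.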